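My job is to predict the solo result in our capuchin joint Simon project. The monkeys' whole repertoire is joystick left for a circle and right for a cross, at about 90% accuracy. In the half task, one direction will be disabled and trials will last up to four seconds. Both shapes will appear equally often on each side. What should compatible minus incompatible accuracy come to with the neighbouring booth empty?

Confusable shapes would be most people's first thought, but 90% accuracy disposes of that. What catches my attention is that we are removing an option and assuming that the subjects will replace it with waiting. Nothing in their experience says that waiting can be correct. They may just take whichever option is left, and once behaviour is constant, the score describes our schedule and tells us nothing about their processing.

Suppose that a monkey keeps the leftward push and uses it every time. All the circles are scored correct and all the crosses wrong, wherever they appear. That gives 50% minus 50%. I could therefore get exactly the zero that the social account predicts, and even a significant interaction with the joint condition, from an animal whose spatial bias had no way of showing.

My forecast has to be conditional: an artificial zero if they always push, and possibly a real solo effect if they withhold selectively. Other labs' results are mixed, so I need to see what ours do. Before subtracting anything, I will list absolute accuracy and go and no-go response rates by monkey and condition. If both rates are near one, I will train with central shapes, first preventing errors and then permitting them, and reward correct pushes and waits. The wait will grow from one second to four, with each increase earned by 80% correct in two consecutive 40-trial blocks. Then I will run solo and joint sessions, confirming that go responses still clearly outnumber no-go responses.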